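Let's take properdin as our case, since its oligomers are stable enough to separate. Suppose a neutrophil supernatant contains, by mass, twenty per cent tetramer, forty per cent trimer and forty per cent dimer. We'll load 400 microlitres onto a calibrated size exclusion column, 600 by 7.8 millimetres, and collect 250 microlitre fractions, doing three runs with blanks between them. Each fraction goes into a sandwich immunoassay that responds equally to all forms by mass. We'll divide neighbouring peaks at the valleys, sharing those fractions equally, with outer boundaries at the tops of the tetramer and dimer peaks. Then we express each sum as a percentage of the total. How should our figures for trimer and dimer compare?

Let's draw the peaks in elution order: tetramer, trimer, dimer, with areas of 20, 40 and 40. The assay reads mass equally and the forms are stable, so what matters is where we cut.

First we mark the valleys. Overlap sends some protein into the wrong window, but it crosses in both directions. With distinct peaks, we would expect a net error of roughly a few percentage points.

Now we mark the outer boundaries, at the tops of the tetramer and dimer peaks. A roughly symmetrical peak has half its area on either side of its top, so we have discarded the leading half of the tetramer and the trailing half of the dimer. The trimer keeps essentially everything. Our sums become 10, 40 and 20, totalling 70, and converting to percentages cannot repair that unequal loss.

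So we should get about 57% trimer and 29% dimer, with 14% tetramer. Trimer will look about twice as abundant as dimer although their masses are equal, with the exact ratio depending on tailing and overlap. To recover the true proportions, we should extend the outer boundaries to baseline or fit the complete peaks.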